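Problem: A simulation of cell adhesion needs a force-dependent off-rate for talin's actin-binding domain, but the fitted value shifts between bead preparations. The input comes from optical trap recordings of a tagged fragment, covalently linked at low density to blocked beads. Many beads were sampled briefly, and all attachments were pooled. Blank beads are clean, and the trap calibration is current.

The usual first move is to record more beads and average across preparations. That reduces noise but preserves any bias from loosely held protein. A fragment resting on the blocking layer can probably catch actin once and then be torn from the bead. Its apparent off-rate includes anchor failure, and brief sampling gives such events extra weight. Blanks contain no fragment, so they stay clean regardless.

To diagnose this, leave the coupling ligand out of one batch and process it normally, including incubation with the complete tagged fragment. How often these beads bind has to be found locally, since no general figure is established.

To correct it, score activity only after a second loaded attachment. Tighten the washes or the threshold if the ligand-free batch qualifies. Watch each bead for about six average waiting times, so that real molecules are rarely missed. Log beads with lone events in the total tested, but remove their lifetimes. Refit from beads giving tens of attachments with exclusively one-step release, and check that they agree before running the simulation.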